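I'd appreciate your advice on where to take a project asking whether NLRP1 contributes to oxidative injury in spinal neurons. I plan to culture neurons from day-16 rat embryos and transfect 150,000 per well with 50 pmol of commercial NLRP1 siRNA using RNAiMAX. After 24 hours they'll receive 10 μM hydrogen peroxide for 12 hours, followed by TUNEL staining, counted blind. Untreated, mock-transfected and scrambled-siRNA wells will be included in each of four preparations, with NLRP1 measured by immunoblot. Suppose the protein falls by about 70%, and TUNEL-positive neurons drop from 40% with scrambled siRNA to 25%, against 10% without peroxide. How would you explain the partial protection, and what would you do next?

Let's subtract the baseline first. Peroxide adds 30 percentage points of TUNEL-positive neurons, and knockdown removes 15, so we have prevented half the induced injury.

What does TUNEL actually see? It labels free DNA ends, whether they come from apoptosis, pyroptosis or direct oxidation. Could peroxide itself supply the signal? At 10 μM it is cleared quickly, and surviving cells should repair most direct breaks well before 12 hours, so strong nuclear staining mainly reflects dying cells. Detached neurons could hide deaths, but we would need about a fifth of all neurons to vanish selectively from the knockdown wells, all of them positive, to turn 40% into 25%. Nothing suggests that, and our total counts would show it.

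If NLRP1 played no part, we would expect about 40% with either siRNA, unless ours also hit something else. The related sensors NLRP3 and NLRC4 come to mind, but efficient cleavage needs a near-perfect match over about 19 nucleotides, and their shared protein architecture rarely supplies one. Silencing them enough to halve the injury is unlikely, and a sequence alignment is a quick check. Chance seed effects remain possible with any single siRNA, but the measured 70% loss of NLRP1 is the simpler explanation.

We should therefore read this as evidence that NLRP1 contributes to peroxide injury. Partial protection is what we would expect with 30% of the protein remaining, uneven transfection and parallel routes such as mitochondrial apoptosis, although these numbers cannot apportion them. Next, we confirm with an independent siRNA or an siRNA-resistant rescue, and test whether knockdown reduces caspase-1 and gasdermin D cleavage. Then we combine knockdown with a caspase-1 inhibitor. If the inhibitor protects and knockdown adds nothing further, we have support for a shared pathway and a good basis for moving to a spinal injury model.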